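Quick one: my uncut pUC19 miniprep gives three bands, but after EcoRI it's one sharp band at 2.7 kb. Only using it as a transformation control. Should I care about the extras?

No, that's a normal miniprep. A single sharp band at 2.7 kb after EcoRI is exactly right for pUC19, and tells you that the three bands are different forms of the same plasmid.

- The fastest and usually brightest is supercoiled monomer, which often runs near the 2 kb mark of a linear ladder.
- The slower two are most likely nicked circles and supercoiled dimer, both of which EcoRI converts to the same linear product.
- If one lines up exactly with the digest, it may be a little linear plasmid, which transforms poorly but does no harm.

To check that a transformation worked, use about 1 ng per 50 µl of chemically competent cells and plate a tenth or less on 100 µg/ml ampicillin or carbenicillin. To measure efficiency, use 10 to 100 pg so that the colonies are countable. For example, if you transform 100 pg, plate a tenth and get 1,000 colonies, you have 10⁸ per µg. A miniprep may score somewhat below a supplier's control DNA, partly because absorbance tends to overestimate its concentration.

It's worth freezing small aliquots at 1 ng/µl in TE and making further dilutions fresh, since very dilute DNA gets lost on tube walls and can make good cells look bad.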